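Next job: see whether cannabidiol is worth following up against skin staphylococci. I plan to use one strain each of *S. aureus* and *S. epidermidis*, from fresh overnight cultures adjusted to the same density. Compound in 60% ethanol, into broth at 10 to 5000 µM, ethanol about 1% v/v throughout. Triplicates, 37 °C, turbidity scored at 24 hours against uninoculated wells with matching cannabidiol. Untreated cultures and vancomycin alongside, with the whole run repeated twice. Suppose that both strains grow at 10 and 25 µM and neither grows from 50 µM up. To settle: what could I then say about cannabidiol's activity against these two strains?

Ethanol can inhibit bacteria, so its contribution needs weighing, particularly as the untreated cultures may contain none. Preventing staphylococcal growth generally takes several percent or more, well above the 1% used here. More decisively, the 10 and 25 µM wells contain the same ethanol as the higher doses, and both strains grow in them. The solvent alone therefore cannot explain the loss of growth at 50 µM. A slight additive effect is possible, but is unlikely to move the endpoint appreciably.

Solubility is the other consideration. Cannabidiol dissolves poorly in water, and the upper part of the series will probably precipitate. Reaching 5000 µM at 1% ethanol also requires a stock of about 300 mM, which may not dissolve in 60% ethanol. The highest concentrations should consequently be treated as nominal. However, the matched uninoculated wells account for cloudiness from the compound, and the result rests on the transition between 25 and 50 µM, where precipitation matters much less. Any loss from solution there would tend to understate potency.

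Provided that the untreated cultures grow and vancomycin behaves as expected, the result would show that cannabidiol inhibits both strains, with a minimum inhibitory concentration of 50 µM, or about 16 µg/mL, in this broth with 1% ethanol at 24 hours. The actual threshold lies above 25 µM and at or below 50 µM, and the series does not resolve any difference between the strains. That is enough to justify follow-up. Turbidity does not distinguish killing from arrested growth, and one strain cannot represent a species or predict activity on skin, so plating the clear wells and testing further isolates would be sensible next steps.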